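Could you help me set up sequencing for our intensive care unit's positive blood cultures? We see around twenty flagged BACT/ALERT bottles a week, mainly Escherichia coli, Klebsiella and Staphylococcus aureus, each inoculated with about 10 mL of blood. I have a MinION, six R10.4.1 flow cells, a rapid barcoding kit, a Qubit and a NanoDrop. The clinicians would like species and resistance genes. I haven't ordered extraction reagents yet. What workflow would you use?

Order the QIAamp BiOstic Bacteremia kit and AMPure XP beads, and extract the broth just as it comes.

With so much blood in the bottle, you may be tempted by a host depletion kit. After culture, though, only some 30–40% of bases are human. The best possible gain is 1/(1−h), where h is that share, so you would get about 1.6 times the useful data. In exchange, you risk dilute, contaminated DNA that kills pores and that beads may not repair.

Here is the plan I would follow.

1. Withdraw 1–1.5 mL within about a day of the flag.
2. Go straight into BiOstic, keeping its own pelleting, bead beating and inhibitor removal. Do not spin out blood cells, lyse them selectively or wash first.
3. Take concentration from the Qubit and both ratios from the NanoDrop. A good A260/280 is insufficient by itself.
4. When A260/230 falls short of 2.2, or A260/280 of 1.8, clean with 1.8× beads and measure again. Leave out repeat failures, which endanger every pooled sample.
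5. Load about twelve barcodes, using 200 ng for each.
6. Remove human reads during analysis. Leave adaptive sampling off, as its early benefit reverses within hours.
7. Look for species in the first hour. For resistance genes, continue until the organism's bases reach 25 times its genome size. Allow roughly 8 hours for your staphylococci and 15–20 for E. coli and Klebsiella, and keep doing phenotypic susceptibility tests.

Begin with a few bottles and negative controls, watching pore counts, measuring h and checking identifications against culture. It is clearer that depletion is unnecessary than that it is harmful, and some laboratories make it work. Should human DNA prove limiting, run split samples with and without depletion on separate flow cells and compare microbial bases per hour.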